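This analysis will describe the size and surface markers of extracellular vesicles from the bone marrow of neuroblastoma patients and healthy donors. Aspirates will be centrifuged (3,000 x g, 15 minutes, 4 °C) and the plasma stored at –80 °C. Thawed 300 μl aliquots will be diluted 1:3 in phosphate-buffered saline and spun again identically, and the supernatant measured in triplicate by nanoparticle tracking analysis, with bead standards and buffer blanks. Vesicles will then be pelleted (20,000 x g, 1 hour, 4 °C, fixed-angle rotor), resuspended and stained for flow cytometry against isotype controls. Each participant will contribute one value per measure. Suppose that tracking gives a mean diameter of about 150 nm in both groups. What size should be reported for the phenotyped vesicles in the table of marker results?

The 150 nm mean comes from the supernatant before the 20,000 x g spin, whereas the markers are measured on the pellet. Sedimentation rate scales roughly with diameter squared, so a 300 nm vesicle pellets about nine times faster than a 100 nm vesicle of equal density. Many small vesicles will stay in suspension, as will most of the lipoproteins that tracking also counts. The pellet will therefore probably have a larger mean diameter, and the cytometer will favour its larger members. Processing both groups identically does not make the starting size valid for either pellet.

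The marker table will accordingly describe the material as "20,000 x g pellet, size not determined", and 150 nm will be reported separately as the mean particle diameter in clarified marrow plasma. If a size is needed alongside the markers, an unstained portion of each resuspended pellet will be measured by tracking. That value will be labelled as the size of the whole pellet fraction, with the cytometer's detection limit stated beside it.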